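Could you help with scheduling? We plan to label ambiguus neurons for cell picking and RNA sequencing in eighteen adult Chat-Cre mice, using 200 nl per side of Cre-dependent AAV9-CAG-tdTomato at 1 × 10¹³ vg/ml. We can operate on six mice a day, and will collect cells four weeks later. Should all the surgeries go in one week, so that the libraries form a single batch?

That calendar commits every animal before any has completed the waiting period. If a treatment has late ill effects, the first warning then comes after your last chance to change it.

AAV in the mouse ventrolateral medulla can cause sudden toxicity two to three weeks after injection, and the reason is unknown. All eighteen could look well after surgery, yet leave you with too few replicates, or with RNA from sick animals.

Put a four-week pilot ahead of the main block. Dilute your stock tenfold in cold sterile PBS, to 1 × 10¹² vg/ml, and give 50 nl at each of three sites along one nucleus. This reportedly avoids the toxicity while labeling cardiac axons in immunostained sections, so confirm that native fluorescence suffices for picking. Record weight, breathing and activity daily, with humane endpoints decided first. Schedule your single surgery week once that lot and dose have carried healthy mice to day 28.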